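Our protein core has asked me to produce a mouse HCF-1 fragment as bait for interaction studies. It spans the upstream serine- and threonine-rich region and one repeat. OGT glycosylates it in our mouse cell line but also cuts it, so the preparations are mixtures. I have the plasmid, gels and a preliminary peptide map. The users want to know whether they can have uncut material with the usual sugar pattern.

I need to stop cleavage without otherwise disturbing OGT. Swapping the cleavage-site glutamate looks gentlest, but in the human repeat that residue weakens binding to cofactor-loaded OGT. Replacing it creates a tighter site that cannot be cut and probably ties up the enzyme. I could make poorly glycosylated bait and wrongly report that normal glycosylation requires cutting.

First, I'll design the main candidate to prevent docking. After checking the mouse alignment, I'll convert repeat threonines 17, 19, 21 and 22 to alanine and preserve glutamate 10.

Second, I'll design a version without the repeat as confirmation. A glutamine substitution will come along solely as a trapping comparison.

Third, before ordering, I'll inspect peptide coverage. If trypsin yields nothing usable upstream, I'll add the same lysines to every construct and verify that they change neither cleavage nor overall glycosylation.

Fourth, I'll confirm that the mutants stay whole and compare their OGT binding with UDP-GlcNAc present. Using UDP or no cofactor would conceal the tighter grip. I'll also test the upstream region alone, because my design cannot isolate cleavage if glycosylation relies on docking at the repeat.

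Fifth, I'll run wild-type precursor and product separately by LC-MS/MS beside the mutants. For a shared upstream peptide, I'll divide each glycoform's intensity by the sum over all its forms, counting the unmodified one, and compare distributions.

Finally, I'll weigh everything together. If docking mutant, deletion, precursor and product look alike, cleavage has little influence and I can supply the docking mutant. A decline in the glutamine version alone points to that mutation. If the docking mutant and deletion move together, I cannot yet separate lost cleavage from lost recruitment.

The precedent is sparse and comes from overexpressed fragments, with tighter binding shown only in vitro. I'll use independent preparations to learn how large a difference I can trust.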